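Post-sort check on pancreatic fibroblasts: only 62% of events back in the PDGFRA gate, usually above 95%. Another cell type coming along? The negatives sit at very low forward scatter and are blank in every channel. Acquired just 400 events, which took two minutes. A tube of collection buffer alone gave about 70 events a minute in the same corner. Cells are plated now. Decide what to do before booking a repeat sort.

Don't book a repeat sort on this result, because the negatives are almost certainly background. Buffer alone gives about 140 events in two minutes, and you had about 152 negatives. Subtracting that leaves 248 positives out of roughly 260, or about 95%, although that is approximate with so few events. Very low forward scatter and no fluorescence also fit debris much better than another cell type.

1. Reanalyse the existing file, gating on cell-sized events and singlets before PDGFRA. Use the presort sample to place the scatter gate, and check that it excludes the buffer events.
2. Keep the plated cells and look at them at 24 to 48 hours. You should see spindle-shaped or spreading cells without cobblestone epithelial islands.
3. If cell-sized negatives remain or the culture looks mixed, stain a spare well for PDGFRA, EpCAM, CD45 and CD31. Re-sort only if that shows more contamination than your experiment can tolerate.

Next time, filter the collection buffer at 0.22 µm, flush the sample line and run a blank before the purity check. Sort a few thousand cells into a separate small volume and aim to record at least 1,000 in the cell gate, so that background can't dominate a dilute sample.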